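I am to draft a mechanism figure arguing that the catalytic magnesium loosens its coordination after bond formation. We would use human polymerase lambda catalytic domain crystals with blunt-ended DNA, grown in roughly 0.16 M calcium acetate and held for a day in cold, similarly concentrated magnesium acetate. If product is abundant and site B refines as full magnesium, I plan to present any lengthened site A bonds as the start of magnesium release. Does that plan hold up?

I need to establish what occupies site A before I interpret its bond lengths. Calcium can remain the dominant ion there after this treatment, and neither abundant product nor magnesium at B excludes it. The support is only occupancy refinement in one crystal form, so I can't assume a proportion for ours. Still, ordinary calcium or sodium bonds of about 2.4 Å would look just like my loosened magnesium.

I'll set up parallel refinements with magnesium, sodium and a calcium/magnesium mixture, all loosely restrained, and compare distances, B-factors and residual peaks. Long bonds plus extra density would make me include calcium and refine its share. Long bonds alone would require an anomalous map, with sulfur or phosphorus peaks showing that it is sensitive enough. Finding calcium wouldn't tell me which metal drove the reaction.

If we need a pure magnesium site, repeated washing or growth without calcium is the first thing to try. I'd have to verify that too, since the site could end up empty or holding sodium. The plan isn't sound yet, so I'll withhold the release claim until the ion is identified.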